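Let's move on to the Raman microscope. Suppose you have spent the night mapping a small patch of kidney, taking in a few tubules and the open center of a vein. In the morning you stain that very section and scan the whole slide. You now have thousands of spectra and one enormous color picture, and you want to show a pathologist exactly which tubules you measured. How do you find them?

Most of you would cluster both images and slide one over the other until mutual information, MI, peaks. But MI only asks whether one label predicts another. If your tubule cluster always lands on bare slide, that is an excellent prediction! A half-empty window can therefore beat the right answer. Would a separate background class cure this? No, because MI has no idea what that class means. You have to put the meaning into the score.

So mark the empty pixels on both sides, from the tissue Raman signal before normalization and from whiteness in the scan. Match pixel sizes and cluster what remains. At every position, calculate MI over all labels, background included. Count the fraction empty in both images, b, and the fraction empty in just one, m. Now maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), with MI in bits. Drop the final term if b is zero, and start α at 0.25.

Notice that we charge a modest price for pairing tissue with emptiness, and never dictate which tissue matches which. Before trusting this on Raman data, overlay the tubules and see whether the answer holds as you vary α.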